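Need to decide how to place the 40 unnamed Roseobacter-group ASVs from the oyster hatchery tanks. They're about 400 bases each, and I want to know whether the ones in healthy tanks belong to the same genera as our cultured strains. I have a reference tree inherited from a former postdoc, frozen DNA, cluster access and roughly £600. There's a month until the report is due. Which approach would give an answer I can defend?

I'd place the ASVs onto a fixed tree of full-length 16S sequences with EPA-ng, and report genera only where the placement supports them. A tree built from 400-base fragments alone would be unreliable, and Roseobacter-group genera are often poorly separated even by the whole gene.

- In week one, check the inherited tree. You need its alignment and accessions, current names from LPSN, and your cultured strains and all neighbouring genera included. Add any missing type strains and an outgroup, strip the gaps, and rebuild with MAFFT and IQ-TREE, using model selection and 1,000 ultrafast bootstraps. The old alignment may be fine, but small errors can shift close genera without lowering support, so check that each genus forms one clade in both trees. Send any strains lacking full-length 16S for Sanger sequencing now, at roughly £10 to £15 each.
- In week two, add the ASVs with MAFFT's --addfragments and --keeplength options, run EPA-ng with the reference tree's model, and summarise with gappa. I'd accept a genus when its clade is stable and at least 0.9 of the placement weight falls within it, and call the rest unresolved.
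- In week three, test that rule by trimming references to your amplicon, removing each from the tree and placing it back. This shows which genera your region can distinguish, and is your best defence to a reviewer. Check that the key ASVs keep their genera when aligned afresh together with the references.

Compare the ASVs directly with your strains too, since that takes minutes. An exact match makes a strain a good candidate, though it doesn't prove they are the same organism, or even the same genus if other genera share that fragment.

If the important healthy-tank ASVs remain ambiguous, spend the money on full-length 16S sequencing of a few frozen DNA samples rich in them, then match the ASVs to the longer sequences. PacBio HiFi is preferable for accuracy, while Nanopore consensus sequences are often quicker to get. Ask for quotes now and submit by week two. If the strains' own genera are doubtful, sequencing two or three genomes for GTDB-Tk is the better purchase.

Keep the last week for writing, and report unresolved ASVs as belonging to a named group of genera.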